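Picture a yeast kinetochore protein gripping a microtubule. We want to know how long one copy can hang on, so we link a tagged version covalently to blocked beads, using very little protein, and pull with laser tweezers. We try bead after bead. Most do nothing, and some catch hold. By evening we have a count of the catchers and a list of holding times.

Which catchers do you believe? Make each one do it again. Even with covalent chemistry, some protein may just be lying on the blocking layer, and one tug probably removes it. So demand two loaded events before calling a bead active or keeping its times. Otherwise you overcount, and you may be timing the anchor. This works provided your protein survives the tug and rebinds while you watch. The evidence is thin, so test it: leave out the coupling ligand, add the whole fusion anyway, and check that those beads almost never catch twice.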